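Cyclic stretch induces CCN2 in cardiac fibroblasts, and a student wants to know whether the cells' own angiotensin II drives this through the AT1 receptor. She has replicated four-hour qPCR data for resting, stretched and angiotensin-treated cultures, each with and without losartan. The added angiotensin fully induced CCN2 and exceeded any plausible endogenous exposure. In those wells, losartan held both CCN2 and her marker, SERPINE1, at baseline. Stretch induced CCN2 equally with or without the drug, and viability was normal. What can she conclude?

A hasty verdict of independence would be wrong if the signal escaping losartan were still enough to saturate CCN2. We can derive when that happens.

Suppose a gene's fractional induction at ligand concentration L is approximately R = L/(L + E), where E is that gene's half-maximal dose. A competitive antagonist at concentration B, with dissociation constant K, leaves an effective concentration L′ = L/(1 + B/K). The remaining induction is therefore L′/(L′ + E).

Genes sharing a receptor see the same L′, but each has its own E. When L′ lies well below the marker's E and well above the target's, the marker collapses while the target stays fully induced. Blockade must therefore be judged on the target.

Here, losartan held CCN2 itself at baseline against a fully inducing dose. It follows that L′ was well below CCN2's E, and a smaller endogenous exposure would leave it lower still.

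The usual reading stands without further titration. She can report that the data support AT1-independent induction of CCN2 by stretch under these conditions.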